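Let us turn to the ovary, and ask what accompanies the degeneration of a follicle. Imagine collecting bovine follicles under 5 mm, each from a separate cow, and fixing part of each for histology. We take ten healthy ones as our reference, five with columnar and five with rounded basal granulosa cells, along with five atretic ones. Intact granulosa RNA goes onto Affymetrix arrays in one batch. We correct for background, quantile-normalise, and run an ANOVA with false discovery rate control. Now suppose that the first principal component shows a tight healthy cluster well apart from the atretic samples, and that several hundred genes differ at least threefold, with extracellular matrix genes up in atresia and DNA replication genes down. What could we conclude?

Let's start with how much material we have. A 4 mm follicle has about 50 square millimetres of wall, giving roughly a million granulosa cells and a few micrograms of RNA. An array with amplification needs around 100 nanograms, so even after histology and atretic cell loss we should have enough. The RNA is intact, so degradation is an unlikely explanation.

Next, did pooling columnar and rounded follicles blur our reference? Suppose a gene differed twofold between them. Each subtype would sit 0.5 log2 units from the pooled mean, against at least 1.6 units for our threefold changes. That extra variance would mostly cost us sensitivity. Subtype differences rivalling atresia would tend to split the healthy cluster, and ours is tight. We can glance at later components, but pooling holds up.

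Could we have scraped theca from weakened atretic walls? An extra 1% of thecal RNA could triple a transcript that is 200 times richer there, so individual matrix genes deserve a check against CYP17A1 and endothelial markers. However, cutting replication transcripts threefold by dilution would require at least two-thirds foreign RNA, which is implausible.

So we can conclude that atresia in small bovine follicles is accompanied by a large, distinct shift in granulosa expression, consistent with reduced proliferation and matrix remodelling, and that the two healthy types look similar by comparison. These are relative abundances in the cells that remain, so they describe the atretic state without telling us which changes initiate it.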